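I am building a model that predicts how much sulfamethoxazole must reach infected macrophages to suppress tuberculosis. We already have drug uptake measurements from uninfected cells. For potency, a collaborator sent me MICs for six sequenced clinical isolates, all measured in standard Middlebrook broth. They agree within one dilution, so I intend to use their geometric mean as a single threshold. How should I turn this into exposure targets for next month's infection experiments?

The threshold needs checking first, since an error there could move your targets by tenfold or more. Isolates that agree in Middlebrook broth can diverge once vitamin B12 is present, as it seems to be within host cells. B12 switches off the methionine synthase MetE. Most strains carry on with MetH, but those with a damaged copy, CDC1551 among them, can no longer recycle methylfolate and become highly sensitive to sulfonamides.

First, search the six genomes for metH truncations. Ask your collaborator to add an intact reference, CDC1551 as a defective reference, and a matched complemented strain if one is available.

Second, request three MICs per strain: in plain medium, with B12, and with both B12 and 1 mM L-methionine. They should begin at 1 µM cyanocobalamin, shielded from light, and titrate upward until the result is stable. Each series should span about 0.03–64 µg/mL in twofold steps, using around 10,000 washed bacteria per well and an MTT readout after a week at 37°C.

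Third, accept a value only if the matching drug-free well grew. The vitamin alone can stall defective strains, which your model would mistake for extreme potency.

Fourth, compute the shift as MIC(plain) / MIC(B12). It should be near one for intact strains and large for defective ones. If much of it remains with methionine, lack of that amino acid is unlikely to be the whole explanation.

Fifth, replace the pooled threshold with separate values. A rough starting concentration for the culture medium is each isolate's MIC(B12) divided by your measured ratio of intracellular to extracellular drug. Test a range around it.

Finally, check the predictions for both genotypes by plating treated and untreated macrophages at 0 and 72 hours, retaining ordinary 10% fetal bovine serum to supply B12. That check matters because the intracellular evidence comes from a cell line and few strains. These targets cannot be read as patient doses.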